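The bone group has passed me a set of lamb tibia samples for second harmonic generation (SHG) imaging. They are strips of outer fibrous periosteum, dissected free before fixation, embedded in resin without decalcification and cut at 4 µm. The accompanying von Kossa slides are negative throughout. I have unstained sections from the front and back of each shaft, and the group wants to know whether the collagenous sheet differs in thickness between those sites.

The usual approach is to take the bright SHG band as the fibril-rich tissue and measure between its edges, and its flaw appears where osteoid borders mineralized lamellar bone. In thin undecalcified sections of that interface, deep osteoid can be brighter despite its sparse fibrils, possibly because mineral attenuates the bone's signal. The bright edge then lies beyond the mineralization front, and I would need to register a mineral map of the same section to separate the tissues.

These strips, however, are fibrous tissue removed from the bone, and the von Kossa slides show that no mineral came with them. There is no osteoid bordering bone and no front to misplace. I can measure the bright sheet in the ordinary way.

1. I will choose sections cut perpendicular to the sheet and reject folds and tears, since these distort thickness.

2. I will excite at 910 nm and collect at 450–460 nm, setting the gain so that the brightest bundles do not saturate. Power and gain will stay fixed.

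3. I will keep the polarization and specimen orientation consistent, because fiber direction affects the signal.

4. I will measure background in empty resin, subtract it and apply one threshold rule to all images, with the site labels hidden. I will inspect each outline against its raw image.

5. I will measure between the two edges of the SHG-positive sheet along evenly spaced perpendicular lines, then average the readings for each site in each lamb.

6. I will subtract the back value from the front value within each animal and report the mean difference with its confidence interval, counting lambs as the replicates.

That gives the group the thickness of the fibrillar collagen sheet, and I have no reason to book time for mineral mapping.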